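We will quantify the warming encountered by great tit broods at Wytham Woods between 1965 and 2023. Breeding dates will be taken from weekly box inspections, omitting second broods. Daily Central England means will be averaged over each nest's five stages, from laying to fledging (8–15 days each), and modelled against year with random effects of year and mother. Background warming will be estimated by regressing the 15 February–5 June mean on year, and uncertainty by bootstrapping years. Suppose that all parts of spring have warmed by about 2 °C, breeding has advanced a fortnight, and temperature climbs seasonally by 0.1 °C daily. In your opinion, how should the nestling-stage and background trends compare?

I start with what moves the temperature a brood experiences. Any given calendar date has become about 2 °C warmer, but the nestling period now falls 14 days earlier, on a seasonal slope of 0.1 °C per day. That shift takes back about 1.4 °C. The background window stays on the same dates, so it retains the full warming.

I wonder whether the averaging itself could create a difference, since I am comparing about 111 days with 8–15. A short window gives a noisier mean, but its length doesn't change the expected slope. To imitate this gap, the nestling weeks would need to have warmed 1.4 °C less than spring overall, whereas all parts of spring have warmed alike.

Then I consider what the weekly inspections do. They leave dates uncertain by perhaps a few days, worth a few tenths of a degree per nest. Only an error that drifted over the decades would bias the trend, and even a two-day drift would contribute just 0.2 °C. Similarly, a steady offset between Central England and Wytham changes the intercept and leaves the slope alone.

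So I expect the nestling-stage trend to be much shallower than the background trend: roughly 0.6 °C against 2 °C over the 58 years, or 0.10 against 0.34 °C per decade. Earlier breeding offsets about 70% of the warming. The remaining nestling trend is small enough that its bootstrap interval could include zero, which would not establish complete compensation.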